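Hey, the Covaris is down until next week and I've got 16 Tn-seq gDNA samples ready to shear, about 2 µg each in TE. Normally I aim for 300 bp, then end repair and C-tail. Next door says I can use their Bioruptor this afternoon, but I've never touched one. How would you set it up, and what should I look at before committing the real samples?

The Bioruptor will do fine, though the size distribution may be broader. Run a time course on spare gDNA first, because settings vary by model.

1. Ask which model it is and use the matching tubes, since the Pico and Plus need different ones.
2. Cool the bath to 4 °C and fill it to the mark. Without a chiller, replace the cold water every five cycles or so.
3. Bring the test DNA to 2 µg in 100 µL TE for 0.5 or 0.65 mL tubes. Chill it for ten minutes, spin it down and fill empty positions with tubes of water.
4. Use 30 seconds on and 30 seconds off, on High if adjustable. Try 5, 10, 15, 20 and 30 cycles, ideally in separate tubes to keep the volume constant. Spin down every five cycles, as droplets escape shearing.
5. Check on a TapeStation or 1.5 to 2% gel. You want a smear centred near 300 bp, mostly 150 to 500 bp, with no large DNA remaining.
6. Shear one real sample to confirm, then do the rest identically, mixing conditions across runs.

Check all 16 before end repair and give any long ones another two or three cycles. Err towards undershearing, which you can fix. Your usual cleanup, end repair and C-tailing can stay the same.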